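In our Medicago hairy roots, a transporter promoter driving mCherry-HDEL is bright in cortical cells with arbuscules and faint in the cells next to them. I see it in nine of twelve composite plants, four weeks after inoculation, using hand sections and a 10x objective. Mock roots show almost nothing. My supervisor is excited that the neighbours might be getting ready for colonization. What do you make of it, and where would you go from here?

The arbuscule cell expression sounds convincing, but I wouldn't yet read the faint neighbours as preparation. Hand sections are thick and a 10x objective collects plenty of stray light, so glow from the bright cells is my first suspect. Mock roots can't control for that, because they have no bright cells.

In order, I'd consider these explanations:

- Scattered or out-of-focus light gives a haze that fades with distance and ignores cell boundaries. Real mCherry-HDEL should show an ER network and a ring around the neighbour's own nucleus.
- The neighbours may already contain hyphae or young or collapsed arbuscules, which are easily missed at 10x. Stable mCherry can also outlast an arbuscule, which lives only a few days.
- Colonization increases autofluorescence, so you need colonized empty-vector roots imaged at the same settings.
- The promoter may really be active in uncolonized cells, as is known for some symbiosis genes.
- Despite the HDEL, some mCherry may never enter the ER and can then move through plasmodesmata, filling the neighbours' nuclei and cytoplasm. Independent roots would all share this artifact, though whether it happens around arbuscules is uncertain.

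The quickest test is confocal stacks of fresh sections with a 40x water objective and a pinhole of one Airy unit. Take one unsaturated exposure and another for the faint cells, focusing through their nuclei and counting only those with clear ER signal as expressing. Then fix in 4% paraformaldehyde, clear with ClearSee, and stain with WGA-Alexa Fluor 488 for fungus and calcofluor for walls. Avoid the usual hot KOH, which destroys mCherry fluorescence. Score neighbours through their full depth, comparing them with distant cortical cells in several independent roots. Nine of twelve is normal for hairy roots, though check that the other three were transformed and colonized.

If the signal holds up, make a nuclear reporter, which is easier to quantify, with a PT4 promoter reporter in another colour as a reference for arbuscule cells. Use triple fluorophores so they stay in their cells. If the halo then disappears at comparable sensitivity, it was probably a reporter artifact. Sample at around two and three weeks, when infection fronts are easier to isolate. Expression concentrated ahead of the fungus would favour your supervisor's idea, while an even halo suggests a local response. Showing preparation ultimately means following live cells and seeing the faint ones become colonized.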